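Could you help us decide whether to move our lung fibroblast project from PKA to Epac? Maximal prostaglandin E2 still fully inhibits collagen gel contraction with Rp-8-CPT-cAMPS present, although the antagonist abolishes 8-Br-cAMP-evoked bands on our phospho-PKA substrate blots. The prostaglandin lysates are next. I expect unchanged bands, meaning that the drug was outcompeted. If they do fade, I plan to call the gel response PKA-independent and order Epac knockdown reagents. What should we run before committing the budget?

Expect those bands to fade partly even if PKA mediates the entire gel response. Your blot pools many substrates, whereas inhibition of contraction may need only one small pool of PKA that stays sufficiently active. Weaker bands with intact function would therefore be a poor reason to redirect the project. I would proceed in this order.

1. Run the prostaglandin lysates beside an analog dose giving similar uninhibited phosphorylation. Calculate fractional inhibition as 1 − (gain over basal with drug)/(gain over basal without drug). Anticipate a value near one for the analog and an intermediate value for prostaglandin.

2. Collect matched prostaglandin concentration curves for cAMP, phosphorylation and contraction. If the gel response plateaus while the bands are still rising, it can tolerate some loss of phosphorylation.

3. Repeat the contraction curve with antagonist. This matters most for your decision. Report the maximum and ΔpIC50, which is control pIC50 minus inhibited pIC50. The fold shift is 10^ΔpIC50. A shift of a few fold with an unchanged maximum fits PKA involvement and would be invisible at your present dose.

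4. Inhibit at another site. H89 competes with ATP and may affect the receptor response more than the analog response. Because it also hits other kinases, including contractile regulators, confirm with PKI and an inactive control. Verify delivery by blot, and express PKI virally if the permeant peptide fails.

5. If you need to explain the reserve, inhibit adenylyl cyclase at submaximal prostaglandin doses. With well-mixed cAMP roughly proportional to dose, retaining a fraction f of synthesis should shift the curve by 1/f. No shift suggests local saturation, provided cAMP and phosphorylation fall. Check whether a receptor producing less cAMP is more vulnerable.

Prioritize Epac if the whole functional curve withstands verified PKA inhibition. The evidence behind these expectations is limited to vascular muscle, so let your own curves set the magnitudes.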